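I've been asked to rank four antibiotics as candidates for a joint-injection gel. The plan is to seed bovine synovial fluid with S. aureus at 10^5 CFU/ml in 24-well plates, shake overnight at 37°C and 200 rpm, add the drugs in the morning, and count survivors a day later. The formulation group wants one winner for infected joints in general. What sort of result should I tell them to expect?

The word I keep returning to is "overnight". That interval suits my working day, but the thing I'm treating goes on developing throughout it. Whenever a test subject changes while it waits, choosing the hour of treatment also chooses the subject, and the answer may belong to that stage alone.

What changes here is aggregate size. Under these conditions S. aureus can form 5–30 µm aggregates in about 6 hours and visible clumps by about 9, so by morning I'll probably be dosing clumps. Those are realistic, but infected joints also contain microscopic aggregates. I expect weaker drug activity than in broth. What I can't predict is whether the four drugs would finish in the same order at both sizes, so I could hand over a winner that only wins against clumps.

I should set the dosing time by the size I mean to model. Labs get mixed results, some seeing clumps within 1–2 hours, so I'll pilot our isolate and fluid lot in these plates, inspecting whole wells and imaging SYTO 9-stained samples before, at and after 6 hours. Then I'll dose one set when most cells are in 5–30 µm aggregates with nothing visible, and another once I can see clumps. Each gets its own dispersed count at dosing, and I'll name an overall winner only if it leads in both.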